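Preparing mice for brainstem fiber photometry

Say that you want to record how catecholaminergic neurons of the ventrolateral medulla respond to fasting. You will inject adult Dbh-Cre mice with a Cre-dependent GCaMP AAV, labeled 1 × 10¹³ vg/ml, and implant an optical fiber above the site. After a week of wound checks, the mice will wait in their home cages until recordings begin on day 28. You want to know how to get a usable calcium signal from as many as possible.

What can go wrong: Mice that heal normally after an AAV injection into the ventrolateral medulla can develop sudden toxicity two to three weeks later. The warning comes from practical experience, and the mechanism is unknown. Loading full-strength virus for brightness and ending checks at one week leaves the dose untested and the animals unexamined during that interval.

How to check: Before implanting a cohort, carry a few Cre-positive mice through to the date of your last planned recording. Tenfold-diluted virus is the first thing to try. Its protective value is unconfirmed, so let these animals decide whether the preparation is acceptable.

1. Obtain the titer measured for your lot, as the label may understate it. Make a 1:10 dilution, which is nominally 1 × 10¹² vg/ml.
2. Inject the volume suited to your target, allow five minutes before raising the pipette, and place the fiber.
3. Enter the lot and dose in the surgical record. Multiply the working titer in vg/ml by the volume in nl and by 10⁻⁶, so that 100 nl at the nominal titer is 1 × 10⁸ vg.
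4. Assess weight, breathing and activity each day, including throughout the wait for expression. Act promptly on predefined humane endpoints.
5. Record from day 28 to see whether the signal is usable.
6. Perfuse, and stain the medulla with a GFP antibody, which recognizes GCaMP, and a neuronal marker. Inspect expression, neuron survival and fiber position.

What to change: For a late downturn in health or depleted neurons, move to a smaller dose, another lot or another promoter. For healthy mice with no signal, rule out a missed injection, a misplaced fiber and failed staining before adding virus. For healthy mice with intact neurons and a clear signal, prepare the cohort with the same lot and dose, and maintain the daily assessments until the final recording and perfusion.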